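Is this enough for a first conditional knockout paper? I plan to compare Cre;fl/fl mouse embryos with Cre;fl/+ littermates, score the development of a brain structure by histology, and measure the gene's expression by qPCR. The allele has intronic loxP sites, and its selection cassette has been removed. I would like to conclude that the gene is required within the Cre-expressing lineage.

Your only fl/fl animals all carry Cre, so you cannot separate the effect of deletion from the effect of having two engineered copies.

That distinction matters for a known Lhx5 allele built like yours. Homozygotes lack the same brain nucleus with or without Cre, while Cre;fl/+ embryos keep it. Before the nucleus disappears, protein is undetectable there but transcript persists, so qPCR is a poor safeguard. The frequency of such alleles hasn't been established, and I would check any line by default.

Keep a few Cre-negative fl/fl littermates and process them beside stage-matched fl/+ embryos and your two groups. Run the same histology, and add an antibody stain at a stage before the structure would be lost. Examine the structure itself, because a neighbouring region can look fine.

If they are abnormal, genotype for a deleted allele passed down by the Cre parent. With that excluded, report an impaired floxed allele and attribute only additional defects to Cre. Keep your lineage conclusion if their protein and anatomy are normal, and drop it if they look like your conditional mutants.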